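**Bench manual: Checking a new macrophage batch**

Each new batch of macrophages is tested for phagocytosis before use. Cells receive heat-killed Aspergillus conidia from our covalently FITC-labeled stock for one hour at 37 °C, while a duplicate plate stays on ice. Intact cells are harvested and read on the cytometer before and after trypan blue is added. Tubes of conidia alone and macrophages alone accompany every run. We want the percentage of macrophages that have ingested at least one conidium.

Some inside-versus-outside stains depend on the condition of the fungus. Living conidia cultured with epithelial cells can take up calcofluor white poorly while still external, so comparison with conidia grown alone inflates uptake. Those experiments need position scored in confocal z-stacks with labeled host membranes.

Our stock is dead and carries its label before the assay begins. Host cells cannot slow its germination or change how much label it acquired. The ordinary quenching analysis therefore applies.

1. Compare the conidia-only tube before and after trypan blue. Its green signal should fall close to background, showing that there is enough quencher to silence exposed FITC.
2. Keep harvested samples cold and shielded from light. Cooling stops further ingestion, and darkness preserves the label.
3. Gate on intact, single macrophages. Free conidia would distort the denominator, and damaged cells let the quencher reach ingested particles.
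4. Set the green threshold using macrophages alone with trypan blue. These cells have their own fluorescence, which the quencher can alter.
5. Read each sample promptly, at the same interval after quenching. Ingested conidia remain fluorescent because an intact membrane keeps trypan blue out.
6. Examine the sample kept on ice. Cold permits binding but largely prevents ingestion, so few cells should stay positive. If many do, check the quencher and temperature before continuing.
7. Calculate 100 × green-positive macrophages / all gated macrophages after quenching, and subtract the value for the cold sample. This removes the remaining surface background.
8. Average replicate wells and compare the result with the lab's acceptance range. Use the same conidia-to-cell ratio for every batch, because dose affects how many cells encounter a particle.

Record the value as percent phagocytic macrophages, and release the batch if it falls within range.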